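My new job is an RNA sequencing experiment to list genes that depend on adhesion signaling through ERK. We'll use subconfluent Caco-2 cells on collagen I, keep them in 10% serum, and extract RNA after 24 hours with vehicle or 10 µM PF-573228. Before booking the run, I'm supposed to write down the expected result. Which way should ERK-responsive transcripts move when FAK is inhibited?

I notice that the treatment is standing in for a state that nobody will measure. We'd be calling the samples "ERK low" because we had blocked something that feeds ERK. Yet cells regulate their signals through many opposing influences, and removing one can shift the balance either way. Allowing for some buffering isn't enough, since the response can cross the baseline altogether.

If that happens between FAK and ERK, my gene list could be read backward. Transcripts induced by extra ERK activity would be filed as genes that ERK normally represses, and deeper sequencing would only make me more confident in the mistake.

For these cells there is a concrete reason to worry. PF-573228 can push Caco-2 phospho-ERK above control within the first hour and have it around twofold a day later, with FAK phosphorylation and migration both down. Why is unknown. Other groups, using other cells, get a decrease or nothing, so I can't take the rise for granted either.

I'll write that ERK-responsive transcripts may increase, pending a protein check. Before making libraries, I'll harvest identically grown wells at one and 24 hours, each beside a vehicle well. I'll use pY397 over total FAK to confirm inhibition, and phospho-ERK over total ERK to find the direction. The RNA samples will be labeled "PF-573228 treated", and interpreted using those measured ERK responses.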